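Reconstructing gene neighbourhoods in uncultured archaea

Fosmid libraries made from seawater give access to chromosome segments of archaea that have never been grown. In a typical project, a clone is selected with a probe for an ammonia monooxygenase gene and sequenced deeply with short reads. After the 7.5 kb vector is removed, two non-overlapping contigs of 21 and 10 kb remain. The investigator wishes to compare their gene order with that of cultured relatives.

The customary approach is to order both contigs against a reference and treat the break as a gap. This assumes that they were adjacent in nature. Ligation can, however, place two unrelated fragments in one circle with a complete vector at each boundary. Assembly collapses the vector copies, and their removal hides the arrangement. Size offers no protection, because totals of 38.5 kb with one backbone and 46 kb with two both fall within the approximate packaging limits of 38 to 52 kb.

The construct should therefore be resolved first. Purify the clone by restreaking, and assemble its entire circle from long reads without discarding vector. Each backbone must be spanned by reads anchored in unique DNA on either side. Confirm with an enzyme cutting only once per backbone, which releases as many fragments as there are backbones, together equalling the assembled length.

Contigs joined without vector may be compared as one segment. Those separated by vector require independent annotation and taxonomy. Gene order inside each contig is informative regardless.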